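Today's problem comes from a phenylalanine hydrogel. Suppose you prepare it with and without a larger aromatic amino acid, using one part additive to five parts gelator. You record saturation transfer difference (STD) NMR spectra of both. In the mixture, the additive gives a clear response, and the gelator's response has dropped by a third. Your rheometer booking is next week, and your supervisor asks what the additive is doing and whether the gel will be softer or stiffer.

Protein binding teaches you to answer "displaced, so softer". But fibres have no fixed number of sites. Even a bulky, visibly exchanging molecule can build into them. Gelator STD falls when the free pool grows, but it can also fall when tighter binding slows release, so stiffer, unchanged and softer gels can all show it.

Find out where the molecules are. Once intensities plateau, integrate fully relaxed proton spectra against a coaxial standard, including a control at the same gelator concentration. Rigid material is invisible, so solid fraction = 1 − visible concentration/total concentration. Then record carbon-13 cross-polarisation magic angle spinning spectra, which detect rigid material, on the wet gel.

Broad additive peaks, together with its STD, support incorporation. If more gelator is also solid, stiffening is plausible. Sharp peaks matching pure additive suggest separate crystals. No peaks and weak STD suggest surface contact, perhaps with unchanged stiffness. If more gelator has dissolved, expect softening.

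This picture rests on one gelator, and slower release is an inference, so keep that rheometer booking.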